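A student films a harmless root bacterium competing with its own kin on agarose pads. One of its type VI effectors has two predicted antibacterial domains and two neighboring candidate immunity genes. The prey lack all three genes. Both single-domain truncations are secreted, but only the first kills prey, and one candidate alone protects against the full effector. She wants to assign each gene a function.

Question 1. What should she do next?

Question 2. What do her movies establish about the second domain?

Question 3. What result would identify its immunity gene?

Answer 1. Repeat the filming with a second species susceptible to that domain. Deliver each construct from an attacker stripped of its native antibacterial effectors but still secreting, since their killing would mask the result.

Answer 2. They establish only that it does not visibly kill these kin. A delivered, functional domain can spare its own species even without immunity, making its immunity gene look useless too.

Answer 3. Give the new prey an empty vector, either candidate, or both. Assign the candidate that protects against the second truncation when the other does not.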